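## A little TEOS can keep a degradable silica coating from dissolving

On DNA origami crystals, a coating grown from one mole of tetraethyl orthosilicate (TEOS) per five moles of the disulfide silane BTDS, bis[3-(triethoxysilyl)propyl]disulfide, does not dissolve in glutathione. BTDS supplies about 90% of that blend's silicon, yet you lose the degradability you added it for. Be alert whenever you blend a cleavable silane with TEOS and expect the feed ratio to set the coating's behavior.

A likely explanation is that TEOS reacts faster, leaving most of the coating without BTDS. Alternatively, plenty of BTDS gets in, but TEOS adds enough uncleavable links to hold the coating together.

## Replace all the TEOS with BTDS

Keep the cationic primer silane TMAPS and replace TEOS entirely. The coating then protects both individual octahedra and their crystals until glutathione disrupts it. Much of the silica can remain after reduction, but the structures fall apart once magnesium is removed.

Individual origami need longer than the six hours used with TEOS. Several hours with BTDS leaves them unprotected, whereas four days gives protection. These recipes are workable starting points:

- **Individual origami:** To 50 µL at 50 nM, add TMAPS at sixfold molar excess over nucleobases, then undiluted BTDS at 125-fold excess, compared with 15-fold for TEOS. Rotate for four days.
- **Crystals:** Shake 40 µL (30 nM monomers) with 0.75 µL of TMAPS, diluted 1:9 in methanol, for 30 minutes at 4°C. Add 1.86 µL of undiluted BTDS, warm stepwise to 21°C and shake overnight, for 24 hours in total.

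## Check your coating with glutathione

Results with blends differ between labs, so check your own, and assume neither success nor failure for other ratios, structures or silanes. Coat your structure with your intended blend and with BTDS alone at matched dose and time, then incubate each with and without fresh 10 mM glutathione for three hours. Wash, leave for three hours in magnesium-free Tris-acetate-EDTA, and compare with bare origami by gel or electron microscopy.

## Choose a recipe that protects, then opens

If the coating must open inside cells, confirm that separately. Use a recipe whose structures fall apart only after glutathione treatment. Start with BTDS in place of all the TEOS, and keep a blend only if it passes that test.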